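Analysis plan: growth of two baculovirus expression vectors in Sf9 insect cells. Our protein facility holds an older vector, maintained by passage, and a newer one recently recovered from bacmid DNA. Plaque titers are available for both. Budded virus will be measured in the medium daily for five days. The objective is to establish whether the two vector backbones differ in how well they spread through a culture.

Design. Each vector will be tested at multiplicities of infection (MOIs) of 0.001, 0.01 and 0.1, with three cultures per condition from one cell batch. Inoculum will equal MOI × counted cells. The primary comparison is fixed at 0.001. If any culture escapes infection there, that dose will rise about threefold for both vectors.

Rationale. Passage can accumulate defective interfering particles that plaque assays do not count. Larger inocula deliver them to more infected cells, so a sound backbone could appear inferior even at 0.01.

Analysis. Log titers will be modeled by vector, dose and day, including a vector-by-dose interaction and a random effect for culture. Overlaid curves will be inspected for peaks that fall as dose rises.

Decision rules. A deficit confined to higher doses will be reported as a probable stock artifact. A pre-plateau gap at every dose will support a backbone difference. A gap only at 0.001 may reflect a real difference in spread.

Verification. These doses rest on limited influenza evidence and may not transfer. Suspected interference will prompt a repeat at the lowest and highest doses with plaque-purified stock.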